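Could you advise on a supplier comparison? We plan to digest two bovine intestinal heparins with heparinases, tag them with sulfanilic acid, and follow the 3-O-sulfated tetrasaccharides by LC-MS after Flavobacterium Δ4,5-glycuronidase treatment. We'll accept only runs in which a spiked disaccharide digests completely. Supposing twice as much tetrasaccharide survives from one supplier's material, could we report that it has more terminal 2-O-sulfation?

Most people would first ask whether the enzyme was active, but your spike takes care of that.

My concern is that you would be measuring a property by the absence of a response. When a response has additional requirements, samples that miss them look just like true negatives. Immunologists meet this when T cells recognise normal tissue and release their granules, yet make almost none of the cytokine TNFα, probably because that takes stronger stimulation. Judged by cytokine alone, the cells seem to have recognised nothing.

Your response is cleavage, and a free 2-OH doesn't guarantee it. The enzyme prefers a 6-O-sulfated glucosamine next door, which probably explains some failures, and bovine intestinal heparin is low in that modification. You would overestimate 2-O-sulfation, and might attribute the suppliers' difference to the wrong position.

So no: these tetrasaccharides often resist without a terminal 2-O-sulfate, however well the spike digests. Assign the position with Δ4,5 2-O-sulfatase. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits for 24 hours at room temperature. Against an untreated aliquot, look for depleted peaks and growing products 79.96 Da lighter, with different retention times. Keep some material untagged too, since 2-O-sulfation lowers its absorbance maximum near 232 nm by about 2 nm. Compare suppliers using the peaks on which both tests agree.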